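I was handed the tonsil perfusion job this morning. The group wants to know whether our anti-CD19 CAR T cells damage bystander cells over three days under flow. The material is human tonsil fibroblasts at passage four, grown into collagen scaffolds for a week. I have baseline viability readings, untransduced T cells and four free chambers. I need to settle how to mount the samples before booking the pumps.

Most people would reach for the collagen sponge sandwich, and so will I. I would switch to 0.5% agarose for intact tonsil or lymph node, where loosely anchored lymphocytes get flushed out and viability falls. But these are passaged, adherent fibroblasts already gripping collagen, with no resident lymphocytes to lose. I have no reason to embed them. I'll mount the scaffolds normally, give two chambers CAR T cells and two untransduced cells, and compare fibroblast viability on day three, both between the groups and against baseline.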